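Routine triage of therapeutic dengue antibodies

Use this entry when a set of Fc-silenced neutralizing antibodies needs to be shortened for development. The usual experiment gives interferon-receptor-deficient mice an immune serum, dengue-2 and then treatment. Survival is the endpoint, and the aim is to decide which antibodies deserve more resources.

1. Never eliminate on one serum alone. Certain antibodies leave these mice unprotected when a mouse serum enhances infection, yet rescue them with at least one human serum.

2. Find the peak enhancing dilution of your mouse serum and two or three human sera on K562 cells. Otherwise an easy challenge could flatter a candidate.

3. Incubate virus (MOI 0.1) with each serum for 30–45 minutes at 37°C. Use the peak and threefold either side, to cover a range of difficulty.

4. Add candidate, strong comparator or nonbinding control at 1,000 ng/mL for another 30–45 minutes. Infect K562 cells, wash at 2 hours and read at 48 hours. Cutting infection by more than about half tentatively predicts protection against that serum.

5. Retain any candidate that passes in a condition where the nonbinder does not, since it may protect against that serum. Demote those that never pass although the comparator does.

6. Order the list by both neutralization and suppression, then confirm in mice, because culture only predicts. Move forward those effective against both kinds of serum, and put mixed results on the reserve list.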